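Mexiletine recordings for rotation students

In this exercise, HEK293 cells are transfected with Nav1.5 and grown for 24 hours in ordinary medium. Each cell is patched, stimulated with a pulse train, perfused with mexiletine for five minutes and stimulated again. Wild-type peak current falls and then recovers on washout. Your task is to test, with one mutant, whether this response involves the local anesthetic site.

1. Check the exposure. Y1767A takes priority when day-long treatment increases current, because that effect survives mutation of F1760. Here, current drops reversibly within minutes, which is acute block.
2. Use the standard F1760A mutant, because F1760 is the main determinant of such block.
3. Apply identical concentrations and trains to both constructs from a fully available holding potential, since block depends on channel state.
4. Calculate fractional block as 1 − (current in drug ÷ baseline current). Substantially weaker block in F1760A supports involvement of the site.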